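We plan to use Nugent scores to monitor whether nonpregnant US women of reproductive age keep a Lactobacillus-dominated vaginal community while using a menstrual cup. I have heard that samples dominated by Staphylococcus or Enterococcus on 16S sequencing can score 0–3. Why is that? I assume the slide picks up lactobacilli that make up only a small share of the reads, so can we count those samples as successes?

Counting them as successes would label communities Lactobacillus-dominated against their own profiles. They do often score 0–3, although the rules suggest an intermediate result. Your explanation is plausible but remains a hypothesis, and sequencing could instead be inflating the cocci. Neither idea justifies overwriting a measurement. Sequence the low-scoring samples, keep the Staphylococcus and Enterococcus groups separate, and tabulate each against blindly read smears, one per woman. Retain the scores as read, and count a woman as keeping Lactobacillus dominance only when her profile shows it.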